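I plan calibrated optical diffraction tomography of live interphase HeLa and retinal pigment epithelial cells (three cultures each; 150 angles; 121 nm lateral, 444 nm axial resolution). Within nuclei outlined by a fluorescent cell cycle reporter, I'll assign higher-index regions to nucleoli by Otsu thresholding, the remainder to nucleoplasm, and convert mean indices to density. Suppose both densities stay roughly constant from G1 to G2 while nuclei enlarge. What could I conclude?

I'll start with what touches the cells besides the measurement. The reporter adds protein to the nucleus in a phase-dependent way, but micromolar levels contribute roughly 0.1 mg/mL against something like 100 mg/mL, far too little to hide a density change. The medium sets both the reference index and cell volume, so evaporation or cooling could shift densities, while the dish surface affects flattening and hence reconstruction bias. However, all phases share the same dish, and brief imaging under weak light in warm, isotonic medium should disturb them little. To fake constancy, these effects would have to cancel a real trend in both compartments and both cell types, which I find unlikely.

The threshold deserves more thought, because I would be defining compartments by the quantity I then measure. Otsu always returns two classes, and it could count dense heterochromatin as nucleolus or assign blurred nucleolar edges to nucleoplasm. But nucleoli in these cells are typically a few micrometres across, well above the stated resolution, and distinctly denser than their surroundings. Errors should mostly affect their rims, modestly biasing absolute values in a similar way across phases. Nor does Otsu force the means to stay constant: if nuclear volume doubled without added material, the index excess would halve and both class means would fall. A nucleolar marker in a subset would confirm the boundaries, but I wouldn't expect it to alter the trend.

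I would conclude that nucleoplasm and nucleoli each maintain their dry mass concentration through interphase in both cell types. The nucleus therefore gains dry mass roughly in proportion to its volume, without appreciable dilution as it enlarges. Multiplying each density by its segmented volume would show how much each compartment gains. This is consistent with coupling between accumulation and volume growth, although it doesn't identify the mechanism or imply constant composition.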